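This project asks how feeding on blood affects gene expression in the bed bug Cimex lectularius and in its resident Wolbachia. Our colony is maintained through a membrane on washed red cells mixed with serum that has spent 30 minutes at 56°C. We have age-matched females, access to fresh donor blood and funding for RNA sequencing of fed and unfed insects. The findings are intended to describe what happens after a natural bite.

Because heating serum is itself a treatment, the colony diet cannot stand in for natural blood. We will split each donor's serum, heat half, and mix each portion 1:1 with the same washed cells. Both fed groups will run alongside unfed controls. Unheated versus unfed will be the primary contrast, unheated versus heated will isolate heating, and heated versus unfed will describe only the colony diet. Each will carry a confidence interval. Heating can mask symbiont responses in mosquitoes, but that evidence is limited, so these contrasts will establish whether it matters in bed bugs.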